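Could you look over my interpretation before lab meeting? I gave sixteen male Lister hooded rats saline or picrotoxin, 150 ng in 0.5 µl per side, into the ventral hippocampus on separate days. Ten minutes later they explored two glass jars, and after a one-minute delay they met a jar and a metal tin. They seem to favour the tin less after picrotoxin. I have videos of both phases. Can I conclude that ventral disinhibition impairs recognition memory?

First rule out seizure activity and poor sampling. Although published as subconvulsive, your dose can produce seizure-related signs in most rats and reduce sample exploration, even without aversive stress. So can 100 ng. Results differ between laboratories, so check your own animals.

1. Most importantly, rescore every video for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. These emerge 5–30 minutes after infusion, overlapping your test. Nonconvulsive seizures require electrophysiology to exclude.
2. Compare sample exploration and line crossings between treatments.
3. Fix exclusions before rescoring, including convulsions and under 5 seconds of exploration in either phase. Report signs for everyone infused.
4. Compare (novel − familiar)/(novel + familiar) between treatments, and see whether the deficit tracks milder signs or reduced sampling.
5. Pilot lower doses and add counterbalanced muscimol sessions. Your short delay does not guarantee hippocampal independence, because dorsal inactivation can impair recognition at one minute.

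A memory claim is strongest if the deficit persists with normal sampling and no signs. Otherwise, present it as impaired novelty preference and name both confounds.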